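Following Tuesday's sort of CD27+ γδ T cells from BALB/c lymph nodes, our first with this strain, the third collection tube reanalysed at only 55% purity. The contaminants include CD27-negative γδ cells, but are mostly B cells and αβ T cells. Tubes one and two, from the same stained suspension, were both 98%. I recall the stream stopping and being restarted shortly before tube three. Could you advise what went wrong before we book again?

Most likely the drop delay was wrong after the restart. If the breakoff shifts, the sorter identifies the right cell but deflects a neighbouring drop, collecting bystanders, which in lymph nodes are mostly B and αβ T cells. Two tubes at 98% clear the strain and staining.

Less likely, a lingering partial clog sprayed waste into the tube, or unsorted sample splashed in during the stoppage. Ask the facility for the log and any stream images. A shifted breakoff points to delay, fanning side streams to a clog, and an unchanged stream with the tube left in place to a splash.

For the next booking:

1. Filter through 35 to 40 µm mesh just before loading, at about 10 to 20 million cells/ml in buffer with 2% serum and 1 to 2 mM EDTA.
2. After any stoppage, remove and cap the collection tube, clean the nozzle if needed, and let the stream stabilise.
3. Have the operator repeat the drop delay calibration and check the side streams.
4. Sort and reanalyse a few hundred cells, then resume into a fresh tube. If purity is still poor, change the nozzle and recalibrate.

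Tubes one and two are fine to use. If this recurs, re-sorting the affected tube straight away in purity mode usually rescues it, at some cost in yield.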